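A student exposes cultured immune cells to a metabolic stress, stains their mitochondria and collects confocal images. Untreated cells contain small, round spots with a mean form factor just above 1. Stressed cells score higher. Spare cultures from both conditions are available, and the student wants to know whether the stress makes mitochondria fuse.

Measure mitochondrial size independently before interpreting the score.

**1. How should the student measure size?**

Fix both conditions for transmission electron microscopy at the time point used for confocal imaging. Record the greatest edge-to-edge distance, or maximum Feret diameter, of about 100–150 profiles per condition across several donors. Compare whole distributions and donor means, because sections cut mitochondria at arbitrary angles.

**2. Why does the higher score leave the question open?**

Form factor is perimeter²/(4π × area), and round spots already lie near its minimum of 1. Almost any deformation raises it, including budding during fission. A circle touching a bud one quarter its diameter scores about 1.5, as does a rod three times longer than it is wide. Confocal blur can hide the difference.

**3. What can the student conclude?**

Smaller profiles would be consistent with fragmentation despite the higher score. Longer profiles, together with continuous tubules in the images, would support elongation. Until size is known, the student can say only that mitochondria became less circular.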